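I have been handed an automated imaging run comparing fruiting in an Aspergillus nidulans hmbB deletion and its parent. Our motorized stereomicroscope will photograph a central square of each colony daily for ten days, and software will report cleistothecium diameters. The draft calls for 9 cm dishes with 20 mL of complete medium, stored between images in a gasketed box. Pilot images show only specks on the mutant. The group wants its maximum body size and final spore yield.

The gasketed box catches my eye, because it restricts air much as tape does. Tighter closure does not help this mutant, yet simply opening the box would leave shallow plates, which also give tiny, almost empty bodies. The parent fruits either way and cannot warn me.

I will pour 40–45 mL per dish for both strains, match their veA backgrounds and keep the lids on but unsealed, outside the box, in darkness at 37 °C. Taped plates and shallow unsealed plates will run alongside. Oxygen's role is only inferred and the best depth may depend on our dishes, so I need that check.

The camera must also cover the free colony edge, where the few full-sized bodies develop. I will have the software report the size and frequency of large and miniature bodies separately.

Ten days is too short for yield. Separate plates, watched for drying, will come out at two, four and six weeks for imaging and at least ten individual crushes. Spores become abundant at four to six weeks while viability dwindles, so I will plate them too.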